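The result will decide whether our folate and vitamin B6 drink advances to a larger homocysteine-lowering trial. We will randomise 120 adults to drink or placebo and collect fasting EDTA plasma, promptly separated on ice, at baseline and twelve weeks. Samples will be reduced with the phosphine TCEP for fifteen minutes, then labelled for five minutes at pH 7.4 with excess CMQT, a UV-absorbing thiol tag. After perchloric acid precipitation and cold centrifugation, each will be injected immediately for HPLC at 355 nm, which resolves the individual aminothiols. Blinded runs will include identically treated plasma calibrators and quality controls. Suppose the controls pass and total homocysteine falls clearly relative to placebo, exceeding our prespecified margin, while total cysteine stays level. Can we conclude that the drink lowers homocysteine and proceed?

TCEP frees homocysteine from its disulfides, but it is also a nucleophile and could consume some of your CMQT. The tag is in excess, though, and your plasma calibrators receive the same treatment, so any loss is shared by standards and both arms. A serious shortage of tag should also pull cysteine down and upset the quality controls. TCEP can strip sulfur from thiols too, but that needs heat, radicals or much longer exposure than fifteen minutes to become substantial.

A false treatment effect really requires something that differs between the arms, which points to the vitamins. Vitamin B6 circulates largely as pyridoxal phosphate, an aldehyde that can tie up homocysteine in a ring and hide its thiol. However, even after supplementation it typically reaches only a few hundred nanomolar, against roughly ten micromolar homocysteine. One-to-one trapping could therefore remove a few percent at most. The real figure would be far smaller, because most pyridoxal phosphate is bound to albumin, and cysteine, over twenty times as abundant as homocysteine, competes for the rest.

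Folates and B6 compounds also absorb ultraviolet light, so they might contribute at 355 nm. Again, their concentrations are tiny beside the analyte, and they would have to elute with it. Even then, extra absorbance would raise apparent homocysteine in the drink group, working against the fall you describe.

That leaves handling. Blood cells keep exporting homocysteine after collection, but prompt separation on ice limits that. Perchloric acid would carry protein-bound homocysteine into the pellet, except that you release and label it first. The resulting derivative is stable in acid, and immediate injection leaves little time for anything to change.

None of these could plausibly create a clear difference between randomised groups analysed blind. With the result you describe, I am confident you can conclude that the drink lowers fasting total homocysteine over twelve weeks. Run the study as planned and, on that outcome, proceed to the larger trial.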